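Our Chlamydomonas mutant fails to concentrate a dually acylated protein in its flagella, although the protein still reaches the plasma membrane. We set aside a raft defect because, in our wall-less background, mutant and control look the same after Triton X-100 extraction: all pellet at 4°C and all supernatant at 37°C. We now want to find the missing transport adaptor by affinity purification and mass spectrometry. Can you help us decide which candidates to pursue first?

Your protein is all in one fraction at each temperature, which means the assay was at its limits both times. Cold can preserve a feeble association and warmth can disrupt a strong one, so you haven't excluded a raft defect. Settle that before narrowing the search to adaptors.

Extract control cells across several temperatures around 20°C and find where the protein begins to dissolve. The pilot matters because evidence for 20°C is limited. Lock in that temperature, then treat both strains with pre-equilibrated 1% Triton X-100 for 10 minutes in a regulated block. Retain the 4°C and 37°C samples and a cytosolic lysis control. Blot equal shares of each fraction, and compare intermediate-temperature pellet/soluble ratios by Welch's t-test with at least three biological replicates.

If the mutant dissolves more readily, investigate lipid composition, acylation and anchoring proteins, since this assay cannot tell them apart. Unequal solubilization could also distort your pull-downs. If the ratios agree closely, prioritizing transport proteins that copurify less in the mutant becomes more reasonable.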